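A hasty reader would say that amphipol polymer stops amyloid-beta from forming fibrils, because the fibril-reporting dye barely brightens when the two are mixed. Yet electron microscopy shows plentiful fibrils. Possibly the polymer coats the grooves where the dye sits. Any binding signal reports only the sites that a probe can reach.

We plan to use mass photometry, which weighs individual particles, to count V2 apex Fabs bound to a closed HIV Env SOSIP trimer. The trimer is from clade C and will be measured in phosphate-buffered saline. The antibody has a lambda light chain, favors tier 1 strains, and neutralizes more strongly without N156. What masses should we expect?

This count relies on access to a crowded surface, and covered sites add nothing to a signal, however many there are.

| Amyloid assay | Env assay |
|---|---|
| Dye | Fab |
| Fibril groove | V2 epitope |
| Possible polymer coat | Adjacent protomers |
| Dim fluorescence | Little added mass |

Suspect that most trimers will keep their unbound mass, while any free protomers gain about 50 kDa. That could look like Fab-driven disassembly. The prediction is tentative, since it comes from EM of a few Fabs.

Unlike an additive, the neighbors can't be left out. This Fab probably needs them swung outward in an assembled, occluded-open trimer, and its neutralization profile points to removing the N156 glycan.

Prepare an otherwise stabilized N156Q trimer that retains N160. Some N156 mutants bind the purification antibody PGT145 poorly and give more non-native particles, so test that binding first and confirm whole trimers by EM before adding Fab. Then weigh parent and mutant with and without Fab. If opening restores access, the mutant's trimer peak should gain mass in Fab-sized steps.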